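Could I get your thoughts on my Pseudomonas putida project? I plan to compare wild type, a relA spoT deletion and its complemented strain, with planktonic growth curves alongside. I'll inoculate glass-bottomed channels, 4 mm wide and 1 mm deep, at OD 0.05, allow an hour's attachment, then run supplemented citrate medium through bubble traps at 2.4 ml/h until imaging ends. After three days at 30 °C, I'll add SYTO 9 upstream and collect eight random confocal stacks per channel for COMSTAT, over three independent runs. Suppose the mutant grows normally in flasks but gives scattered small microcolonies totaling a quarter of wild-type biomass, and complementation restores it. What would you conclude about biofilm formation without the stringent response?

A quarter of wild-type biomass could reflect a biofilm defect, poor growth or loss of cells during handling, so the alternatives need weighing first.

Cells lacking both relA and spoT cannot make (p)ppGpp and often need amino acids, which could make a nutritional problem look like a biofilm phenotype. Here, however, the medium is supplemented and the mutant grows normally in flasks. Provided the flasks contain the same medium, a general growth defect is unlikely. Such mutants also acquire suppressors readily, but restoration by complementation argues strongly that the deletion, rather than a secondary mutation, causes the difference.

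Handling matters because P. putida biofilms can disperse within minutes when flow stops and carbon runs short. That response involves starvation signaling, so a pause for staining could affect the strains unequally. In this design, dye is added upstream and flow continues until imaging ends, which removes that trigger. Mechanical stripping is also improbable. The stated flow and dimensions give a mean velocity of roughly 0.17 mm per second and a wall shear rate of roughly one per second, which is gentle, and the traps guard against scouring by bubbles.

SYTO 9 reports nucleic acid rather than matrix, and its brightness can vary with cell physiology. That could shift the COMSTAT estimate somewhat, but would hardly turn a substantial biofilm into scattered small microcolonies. The opposite error also needs weighing: could the images include cells that are not biofilm? Nothing in the procedure challenges attachment, since the same weak flow, about a millipascal at the wall, runs from start to finish. Aggregates resting on the glass could remain there and be scored as microcolonies, even if dead. This matters most for the strain with the least true biofilm, so the apparent fourfold defect could conceal an almost complete one.

The result would show that normal biofilm formation needs the stringent response, while leaving the attachment of the residual aggregates untested. Before claiming that the mutant colonizes glass, give every channel the same faster flush, set so that wild-type biofilm survives, and image matching fields before and after. Add propidium iodide to assess what remains. Clumps that wash away are loosely associated cells, and only retained, viable ones indicate a partial defect.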